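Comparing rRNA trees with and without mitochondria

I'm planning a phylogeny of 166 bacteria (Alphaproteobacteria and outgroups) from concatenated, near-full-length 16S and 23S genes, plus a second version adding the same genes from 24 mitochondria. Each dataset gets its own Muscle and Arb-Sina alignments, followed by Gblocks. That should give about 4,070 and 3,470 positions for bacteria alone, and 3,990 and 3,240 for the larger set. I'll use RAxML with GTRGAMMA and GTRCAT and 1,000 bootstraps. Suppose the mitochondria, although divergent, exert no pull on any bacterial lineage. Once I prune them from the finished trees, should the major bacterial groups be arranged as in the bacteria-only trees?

Maximum likelihood infers a tree from the patterns in the retained alignment columns, and pruning afterwards simply removes tips without re-estimating anything. If the mitochondria attract no bacterial lineage, they can affect the bacterial arrangement only indirectly, mainly through the alignment, the fitted model parameters and the columns that Gblocks keeps.

The filtering deserves a look, because divergent mitochondrial sequences introduce gaps and poorly conserved stretches, causing Gblocks to discard positions that were usable among bacteria alone. To rearrange well-supported groups, that loss would have to be large or remove most of the evidence for a particular branch. Your net losses are about 80 of 4,070 positions with Muscle, or 2%, and 230 of 3,470 with Arb-Sina, or 7%. Both are well below the 600-position difference between the two aligners on the bacteria alone. They are also mild compared with a bootstrap replicate, which omits roughly 37% of the original columns while duplicating others.

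The discarded columns will not be a random sample, as they will tend to border variable regions. Those sites mostly help to separate close relatives and are often saturated at the depth of orders. More than 3,200 positions remain in either alignment, including the conserved and moderately variable cores that carry most of the usable deep signal.

So yes, you should expect the pruned trees to show the same major groups in the same well-supported arrangement as the bacteria-only trees. Branch lengths and bootstrap values will shift a little, and nodes that were already weakly supported may swap, as they can between any two similar analyses. Compare each pruned tree with the bacteria-only tree from the same aligner and rate model, and prune the bootstrap trees too before recalculating support, so that the values refer to the same bacterial splits.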